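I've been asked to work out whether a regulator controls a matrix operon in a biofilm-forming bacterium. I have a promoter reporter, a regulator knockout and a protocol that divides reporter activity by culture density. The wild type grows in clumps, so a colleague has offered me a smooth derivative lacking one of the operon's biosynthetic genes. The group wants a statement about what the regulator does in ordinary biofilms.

Can the smooth derivative speak for those biofilms? Its known regulators are all present, yet interrupting matrix synthesis could give my knockout an effect it hardly has otherwise. Support for that worry is limited, so I'll test it.

I need the reporter with and without the regulator in both the smooth and clumping backgrounds, grown together under biofilm conditions. I'll homogenize everything, switch to protein normalization throughout if clumps remain, and compare ratios and absolute differences. My statement will rest on the matrix producers. Anything seen only in smooth cells gets labeled background dependent.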